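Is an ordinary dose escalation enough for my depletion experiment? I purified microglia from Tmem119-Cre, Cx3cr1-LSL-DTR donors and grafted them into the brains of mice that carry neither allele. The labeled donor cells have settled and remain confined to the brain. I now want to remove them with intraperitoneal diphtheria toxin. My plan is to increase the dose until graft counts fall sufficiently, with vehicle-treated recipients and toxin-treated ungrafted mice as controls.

Yes, go ahead. Extra care is needed when the injected mouse itself carries that cross. Its lung interstitial macrophages then express the receptor and can disappear early, at about a tenth of the dose that lowers microglial numbers, so you would screen other organs and sample sooner at lower doses. Your hosts carry neither allele, and the only receptor-bearing cells are in the brain. Their lung macrophages therefore retain the normal resistance of mouse cells. Choose the lowest dose that clears the graft adequately, and use your ungrafted controls to watch for general toxicity.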